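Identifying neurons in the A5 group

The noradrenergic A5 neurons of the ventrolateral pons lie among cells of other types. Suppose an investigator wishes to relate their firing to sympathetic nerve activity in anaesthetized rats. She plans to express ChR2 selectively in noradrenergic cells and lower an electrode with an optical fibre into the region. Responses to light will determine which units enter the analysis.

The conventional test demands reliable, short-latency spikes after brief pulses. Success supports tagging, but failure need not mean that opsin is absent. In the rat locus coeruleus, some expressing neurons respond slowly, and some light-excited units require about 0.1–1 s of illumination. For A5, long-pulse tagging should be regarded as untested and slow responders as candidates.

Begin by verifying selective expression with dopamine β-hydroxylase staining. A reasonable first trial uses 1 s, 20 mW pulses at 445 nm. Retain all units whose discharge exceeds baseline, then examine locking with pulses of 5–100 ms and note the duration each requires.

Increased discharge can also arise indirectly, and laboratories differ in their results. Check, therefore, in A5 slices that long pulses excite labelled neurons and not adjacent unlabelled ones, which is the pattern expected of direct activation. The investigator should report that outcome, calculate the principal correlation with nerve activity from locked units, and present a second correlation for the slow candidates.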